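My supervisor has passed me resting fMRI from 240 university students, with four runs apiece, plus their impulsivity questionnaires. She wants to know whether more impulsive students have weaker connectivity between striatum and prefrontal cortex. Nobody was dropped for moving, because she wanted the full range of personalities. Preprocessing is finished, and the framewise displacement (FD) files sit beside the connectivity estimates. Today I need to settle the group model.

Most people would covary mean FD and stop. But impulsive students might move in bursts without moving more overall, and the mean would miss that. I will summarize each trace's level, variability, skewness, maximum, spectrum and Hurst persistence, average across runs, and standardize. About five principal components of those features will become covariates, each also tested against impulsivity. Before dismissing motion, I will regress them from connectivity and run partial least squares with permutations, adding components while the features still predict the residuals. I will report the association under both adjustments.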